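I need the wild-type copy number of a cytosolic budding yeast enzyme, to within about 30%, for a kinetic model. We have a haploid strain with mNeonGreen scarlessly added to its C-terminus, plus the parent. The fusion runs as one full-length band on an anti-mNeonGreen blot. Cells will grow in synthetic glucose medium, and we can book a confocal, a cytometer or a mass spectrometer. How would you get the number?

Free fluorophore inflating the signal is the familiar worry, and your single band answers it.

Both optical routes, though, use an edited cell as a proxy for an unedited one. The edit can move the very quantity you want, and an intact product under native control may still be present in an abnormal amount.

If your fusion accumulates poorly, your model will inherit too little enzyme. That happens in the cyanobacterium Synechococcus elongatus, where limited evidence suggests that C-terminal mNeonGreen-3xFLAG costs a protein about half its abundance. Most yeast proteins show no clear drop on tagging, so automatic doubling would be unjustified. Still, yours could be among the minority, and a loss that large would exceed your tolerance.

I'd count the fusion on the confocal, with calibration and maturation corrections, and then measure the tag's effect separately. Grow both strains together, about four cultures apiece, and run whole-cell lysates on the mass spectrometer. Use only peptides that both versions of the enzyme contain, normalized to overall protein signal, to obtain the fusion-to-parent ratio. Your confocal count divided by that ratio goes into the model, carrying the uncertainty of both measurements.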